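When a mutant stops responding to a drug, what has it lost? The R509H mutation is intended to stop BRAF kinase forming pairs, but also weakens binding of certain inhibitors, probably because the pairing surface and drug pocket are coupled. A missing response can thus overstate the importance of pairing. Linked functions are hard to remove singly.

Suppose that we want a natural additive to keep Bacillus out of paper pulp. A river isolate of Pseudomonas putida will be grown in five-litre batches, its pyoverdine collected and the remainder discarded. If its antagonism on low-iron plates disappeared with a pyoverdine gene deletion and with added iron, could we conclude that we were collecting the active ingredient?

Here too, a loss is assigned to the intended target although connected functions may fall with it. Pyoverdine corresponds to pairing, and a second antimicrobial to drug binding. The connection may be shared biosynthetic machinery, though that is unproven. We could be pouring the useful compound away.

Deletion and iron both close one pathway, and show only that it is required. Because its products can be physically separated, test them directly. Assay pure pyoverdine at culture concentrations on the original lawn, and look for media that yield it without activity. Extract cells and supernatant with ethyl acetate, keeping the aqueous phase, where pyoverdine stays. Run reversed-phase HPLC to 100% acetonitrile, hold there, and assay every fraction. Scale up pyoverdine only if it carries the activity and reproduces the inhibition.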